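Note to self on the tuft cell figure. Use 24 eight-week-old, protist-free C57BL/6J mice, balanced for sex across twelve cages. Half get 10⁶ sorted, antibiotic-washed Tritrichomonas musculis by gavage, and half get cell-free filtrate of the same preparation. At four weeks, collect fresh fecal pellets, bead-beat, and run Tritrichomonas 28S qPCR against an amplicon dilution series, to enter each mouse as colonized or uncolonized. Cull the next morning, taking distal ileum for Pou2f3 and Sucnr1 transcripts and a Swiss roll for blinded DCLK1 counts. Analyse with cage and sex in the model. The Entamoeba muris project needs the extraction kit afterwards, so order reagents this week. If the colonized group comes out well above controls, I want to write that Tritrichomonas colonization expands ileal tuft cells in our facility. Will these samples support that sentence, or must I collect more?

The first place the claim could fail is the inoculum, if something other than Tritrichomonas produced the response. Sorting and antibiotic washing greatly reduce accompanying organisms, and the filtrate controls for soluble material carried over. Another protist would be absent from the filtrate, but it would have to pass through the sort, and an Entamoeba project sharing an extraction kit is no evidence that the donors carry it. That project also uses the kit afterwards.

Once gavaged, the protists can pass into bedding and then into cagemates through coprophagy. Mixed cages would therefore put the controls at risk, whereas spread between separate cages would be revealed by testing every mouse. Fecal DNA could in principle be leftover inoculum, but four weeks is far too long for simple passage, so a clear 28S signal indicates establishment. Bead-beating should readily release the DNA, and an amplicon standard is adequate for a colonized or uncolonized call, even though it does not count organisms. Culling the next morning leaves little time for status to change.

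In the tissue, Pou2f3 and Sucnr1 transcripts could rise through greater expression per cell, but the blinded DCLK1 counts measure cell number directly, and the Swiss roll guards against patchiness. The protists live mainly in the cecum and colon, yet an ileal response is consistent with established succinate sensing by tuft cells. Colonization might act partly through altered bacteria, but that would still be an effect of colonization, and the sentence names no mechanism. Sex and shared housing are both covered in the model.

These samples will support the sentence, with high confidence, if the DCLK1 counts are well above controls, and nothing more needs collecting. Order the reagents and proceed, assigning treatment by whole cage, with three cages of each sex per arm and cage entered as a random effect.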